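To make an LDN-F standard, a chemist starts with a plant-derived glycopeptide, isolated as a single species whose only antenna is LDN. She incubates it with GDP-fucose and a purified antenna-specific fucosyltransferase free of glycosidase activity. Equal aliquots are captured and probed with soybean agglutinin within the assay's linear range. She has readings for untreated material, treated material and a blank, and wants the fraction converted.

The usual calculation equates signal loss with conversion, which fails if some antennae lack GalNAc, as happens in leaves expressing hybrid FucT9a. Here every molecule begins with GalNAc and keeps it, leaving only two states, LDN and LDN-F.

Let f be the converted fraction, U the untreated signal, T the treated signal and B the blank. Because fucosylation suppresses binding, the remaining LDN supplies the signal, so T − B = (1 − f)(U − B). Rearranging gives f = (U − T)/(U − B). She can use this ordinary estimate directly.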